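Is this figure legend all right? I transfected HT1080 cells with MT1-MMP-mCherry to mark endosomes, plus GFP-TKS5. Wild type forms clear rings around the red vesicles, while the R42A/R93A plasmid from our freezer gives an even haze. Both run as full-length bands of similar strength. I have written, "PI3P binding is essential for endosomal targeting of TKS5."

**Best answer:** For now, write "Targeting requires an intact PX domain." Your marker also recruits TKS5, and that plasmid disrupts both inputs. R42A removes detectable phosphoinositide binding while mostly preserving MT1-MMP association and endosomal targeting. R93A mostly preserves lipid binding, yet abolishes association and targeting, so it alone could explain your haze.

Make each single mutant, check lipid binding and MT1-MMP co-immunoprecipitation, then measure intensity on segmented endosomes at matched expression. Credit lipids only with the loss seen in a mutant that still associates with MT1-MMP. With MT1-MMP overexpressed, expect that loss to be small.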